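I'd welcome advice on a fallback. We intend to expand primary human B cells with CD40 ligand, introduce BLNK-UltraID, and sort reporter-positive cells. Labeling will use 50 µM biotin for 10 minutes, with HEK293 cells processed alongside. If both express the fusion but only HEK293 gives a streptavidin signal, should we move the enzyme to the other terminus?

That decision would hang on a single test strength, chosen for your control. Systems differ in how much they need before anything becomes visible, so a modest response can read as zero. In yeast, a weakly phosphorylated Chk1 mutant can look negative on a blot where the normal protein responds plainly, until enrichment and a phosphate-specific antibody expose it.

Your B cells could be that weak responder, in which case recloning would waste weeks. Expanded primary human T cells can fail to label with your pulse, and call for up to 500 µM biotin over hours. I can't say that B cells do, but I would check first.

Keep their normal biotin-containing medium and try 500 µM for 16 hours. Alongside it, run 500 µM for 2 hours, which would better suit time courses, and 50 µM for both durations. Include GFP-UltraID and no-added-biotin controls, and monitor viability. If a BLNK-specific pattern emerges, keep the construct and use the gentlest condition that shows it clearly.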